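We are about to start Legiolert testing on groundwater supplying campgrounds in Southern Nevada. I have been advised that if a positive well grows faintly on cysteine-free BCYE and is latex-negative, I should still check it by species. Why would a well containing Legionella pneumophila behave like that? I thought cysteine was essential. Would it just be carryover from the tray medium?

It isn't carryover, because the weak growth persists on subculture. Some wells containing L. pneumophila from that groundwater do fail both checks, but the cause is unsettled. One possibility is an atypical strain. Another is cysteine-dependent L. pneumophila that the latex antibodies miss, sharing the well with a lookalike that grows without cysteine. In that case, picking a colony from the cysteine-free plate could mislead you, whereas well fluid works under either explanation. Keep the result presumptive, run mip qPCR or MALDI-MS on the fluid, and try more positive wells before rejecting it.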